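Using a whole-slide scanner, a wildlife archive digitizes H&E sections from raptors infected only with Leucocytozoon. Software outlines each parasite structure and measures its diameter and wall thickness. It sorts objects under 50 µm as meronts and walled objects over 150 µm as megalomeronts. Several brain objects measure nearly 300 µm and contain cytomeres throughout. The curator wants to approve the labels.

Can these measurements establish the stage?

They cannot, because a vessel stuffed with small meronts yields the same large, walled outline as one megalomeront.

What evidence should the curator add?

She should scan neighboring sections stained for smooth muscle actin and inspect each object for lining cells, erythrocytes within an unbroken wall, and vascular branches.

When should a label change?

It becomes "intravascular meront cluster" when wall labeling and vascular anatomy agree. "Megalomeront" requires one enlarged host cell with its giant nucleus. Other objects stay unstaged. Evidence for these criteria is limited, so she should compare several levels.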